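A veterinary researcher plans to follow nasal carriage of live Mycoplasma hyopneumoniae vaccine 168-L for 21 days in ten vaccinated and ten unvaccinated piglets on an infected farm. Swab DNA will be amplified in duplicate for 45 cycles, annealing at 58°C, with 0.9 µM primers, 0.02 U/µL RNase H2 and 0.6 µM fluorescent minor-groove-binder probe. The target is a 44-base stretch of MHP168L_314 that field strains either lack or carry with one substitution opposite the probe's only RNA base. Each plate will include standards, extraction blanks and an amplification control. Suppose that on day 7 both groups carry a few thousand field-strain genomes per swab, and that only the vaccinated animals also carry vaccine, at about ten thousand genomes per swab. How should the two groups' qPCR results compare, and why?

Probe qPCR works most readily on DNA of moderate GC content, where short oligonucleotides bind stably and specifically. M. hyopneumoniae is AT-rich, which weakens binding, but the minor-groove binder, generous primer concentration and 58°C annealing suit such a target. The RNase H2 chemistry also requires a thermostable enzyme, as is standard, and a correctly paired ribonucleotide, which the vaccine amplicon provides.

The main concern is signal from field strains. Those lacking the target provide nothing to amplify. Those with the substitution may amplify, but the mismatch both destabilises the short probe and sits where it most impairs cleavage. To mimic the vaccine, they would need to support cleavage at a substantial fraction of the matched rate, which is unlikely with both barriers acting. Unrelated nasal organisms would have to match both primers and the probe, which is less likely still.

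Amplifiable field DNA could also compete for reagents, but masking would require a large excess. Here the vaccine outnumbers it roughly threefold, so competition might lower the plateau while barely moving the threshold cycle.

Vaccinated piglets should therefore be clearly positive, at about ten thousand genomes per swab before extraction losses, while unvaccinated piglets should read negative despite their infection. The assay reports the vaccine sequence, so the field-strain burden shared by both groups should contribute essentially no signal.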